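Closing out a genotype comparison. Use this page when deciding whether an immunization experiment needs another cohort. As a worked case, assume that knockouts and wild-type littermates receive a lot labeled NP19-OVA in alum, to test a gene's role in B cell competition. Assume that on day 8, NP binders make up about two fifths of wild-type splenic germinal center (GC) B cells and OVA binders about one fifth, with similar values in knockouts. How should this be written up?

1. Read the wild-type frequencies first, because they show what contest the antigen actually created. Dense NP-OVA can conceal exaggerated dominance when it pushes OVA binders below about 2% of GC B cells, and lighter conjugates are then the remedy. In this case OVA binders hold about a fifth of the compartment. There is ample room for them to lose ground, so their exclusion cannot account for the similar genotypes, regardless of the label on the vial.

2. Complete the normal staining review. Inspect viability, doublet exclusion, compensation and probe background, and apply the same gates to both genotypes. Every reported frequency depends on these routine checks.

3. Tabulate NP binders, OVA binders, their ratio and total GC size for each mouse. The ratio describes the balance between specificities, while GC size reveals any change in the whole response that a ratio would miss.

4. Compare genotypes with the mouse as the experimental unit. Analyze the logarithm of the ratio, so that a doubling and a halving count equally. Give the difference with its confidence interval, which tells readers how large an effect remains compatible with the data.

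5. Record the lot number and its stated density beside the wild-type frequencies. A reader who sees only NP19-OVA would reasonably assume that carrier binders were nearly absent, and the measured composition answers that concern.

6. Match the claim to the design. It covers this lot, alum and day 8, in a response where NP binders lead and OVA binders form a substantial minority.

7. Close the experiment without a repeat aimed at recovering OVA binders, since they are already present. Report that the knockout has no detectable effect on the balance between the two specificities under these conditions.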